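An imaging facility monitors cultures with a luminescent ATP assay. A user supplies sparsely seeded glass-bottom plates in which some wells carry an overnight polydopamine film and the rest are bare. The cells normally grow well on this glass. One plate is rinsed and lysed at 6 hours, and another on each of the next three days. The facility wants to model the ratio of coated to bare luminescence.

Background-corrected light is proportional to ATP per cell × cells attached × exp(kt), where k is growth rate. With ATP per cell unchanged, the ratio becomes A × exp(−Δk × t). Here A is the coating's attachment advantage, and Δk is the growth rate lost through contact with it, an effect free polydopamine lacks. Considering attachment alone predicts a lasting lead, but the ratio crosses 1 at ln(A)/Δk. Expect an early excess, then fewer cells and less light over 24–72 hours. Evidence across laboratories is inconsistent, so verify this with DNA counts and luminescence per cell.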